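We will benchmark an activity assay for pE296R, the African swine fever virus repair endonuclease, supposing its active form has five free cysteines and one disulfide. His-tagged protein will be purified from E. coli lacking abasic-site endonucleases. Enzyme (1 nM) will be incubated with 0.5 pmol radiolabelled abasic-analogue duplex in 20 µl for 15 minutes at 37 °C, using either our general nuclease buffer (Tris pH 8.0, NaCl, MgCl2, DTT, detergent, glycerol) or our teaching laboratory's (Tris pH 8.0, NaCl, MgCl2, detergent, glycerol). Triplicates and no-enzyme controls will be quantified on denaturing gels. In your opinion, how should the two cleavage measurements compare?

The only listed difference between these buffers is DTT, so I need to ask what it does to this particular protein. Five free cysteines might benefit from protection against oxidation, but I would expect little oxidative damage in 15 minutes. The active form also contains a disulfide, and DTT at the usual millimolar level, at pH 8 and 37 °C, can reduce an accessible disulfide within minutes. It would be in roughly millionfold excess over the enzyme. The bond could be buried or dispensable, so I cannot calculate the loss, but since it belongs to the active form, inhibition seems likelier than protection.

I also wonder whether the assay could hide a difference. The substrate is 25 nM against 1 nM enzyme, so complete cleavage takes only 25 turnovers, fewer than two per minute. An efficient endonuclease could manage that even when partly inhibited, making both lanes look alike at the endpoint.

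I therefore expect less cleavage in the general nuclease buffer and more in the teaching laboratory's DTT-free buffer, provided the substrate is not exhausted. The general buffer would probably underestimate the enzyme's activity, and no-enzyme controls would not reveal this. I would benchmark without DTT, keep reductants out of purification and storage, and use early time points or less enzyme to stay below roughly 20% cleavage. A DTT preincubation series, alongside a non-reducing gel or thiol count after removing the DTT, would show how large the loss is and whether it tracks opening of the disulfide.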